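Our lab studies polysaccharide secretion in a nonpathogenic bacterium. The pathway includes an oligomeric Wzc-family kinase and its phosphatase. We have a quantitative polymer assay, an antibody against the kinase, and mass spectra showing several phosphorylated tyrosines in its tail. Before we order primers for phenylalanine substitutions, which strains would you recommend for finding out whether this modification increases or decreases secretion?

Begin with three strains that retain every tail tyrosine: a kinase with alanine in place of its Walker A lysine, a phosphatase knockout, and a strain carrying both changes. These shift phosphorylation while preserving the hydroxyls that may link one subunit to another. Phenylalanine can sever those links much as phosphorylation does, making an inhibitory modification look essential. Keep the kinase gene present, as secretion may depend on the protein itself.

Assay all three beside the parent. Phosphorylation is inhibitory if the catalytic mutant secretes more and the knockout less, and stimulatory if they trade places. Either is possible in an untested organism. Two low yields could reflect a need for cycling, but also protein loss or defective nucleotide binding. Expect the combined strain to follow the catalytic mutant if the phosphatase works through this kinase.

Check abundance with your antibody, and confirm that the knockout's phosphotyrosine signal disappears in the combined strain. Other substrates could still contribute to the phenotype. Afterward, use phenylalanine variants for mapping, reading them as unphosphorylated only when they reproduce the catalytic mutant's behavior.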